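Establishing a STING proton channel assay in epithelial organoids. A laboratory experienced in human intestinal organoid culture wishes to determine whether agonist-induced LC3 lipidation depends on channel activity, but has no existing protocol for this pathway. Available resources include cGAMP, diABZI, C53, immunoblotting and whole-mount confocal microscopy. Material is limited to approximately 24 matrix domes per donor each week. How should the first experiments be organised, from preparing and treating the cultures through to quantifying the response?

Start with diABZI, with and without C53, using LC3 immunoblotting as the primary readout. diABZI enters cells readily, whereas cGAMP uptake is variable. Add C53 only once STING reaches the Golgi, since earlier addition can prevent lipidation simply by blocking trafficking, even with phosphorylation intact. This may not hold in every system, so check it by imaging. Treat these conditions as starting points.

1. Prepare evenly seeded domes from one donor and use them four to six days after splitting. Feed the day before, since nutrient depletion alters LC3-II.
2. In week one, test vehicle and 0.1, 1 and 3 µM diABZI at two and four hours. Pooling three domes per sample uses all 24. Choose the lowest dose and earliest time giving clear lipidation.
3. In week two, fix at 0, 30, 60, 90 and 120 minutes to find when STING overlap with GM130 peaks, before LC3 puncta form. C53 will not undo established lipidation.
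4. In week three, compare vehicle, diABZI, C53, both together, and diABZI followed by C53 at that peak, with three domes each for blotting and one for imaging. Use 10 µM C53, keep it present and match DMSO. Use the remaining four for monensin (about 50 µM for one hour), with and without C53, to check that STING-independent lipidation is spared.
5. Remove matrix with cold recovery solution and lyse promptly with protease and phosphatase inhibitors. Use 4 to 20% gels and 0.2 µm PVDF, probing for LC3B, phospho-STING, phospho-TBK1, their totals and actin.
6. Fix imaging samples in 4% paraformaldehyde for 30 to 45 minutes, then stain for LC3B, STING and GM130. Coat tips with BSA to limit losses.
7. Normalise LC3-II to actin, and count puncta per cell blind in about ten organoids per condition. Repeat in at least three donors, treating donor as the biological replicate.

Channel dependence is supported if delayed C53 reduces lipidation while STING still reaches and leaves the Golgi, and phosphorylation and the monensin response persist. Leave out bafilomycin as a flux control, because it directly blocks this V-ATPase-dependent lipidation.

If the pilot shows no phosphorylation, check STING expression, then try released fragments or monolayers. These also suit confirmation with cGAMP, at about 50 to 100 µM, with Golgi arrival timed afresh.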